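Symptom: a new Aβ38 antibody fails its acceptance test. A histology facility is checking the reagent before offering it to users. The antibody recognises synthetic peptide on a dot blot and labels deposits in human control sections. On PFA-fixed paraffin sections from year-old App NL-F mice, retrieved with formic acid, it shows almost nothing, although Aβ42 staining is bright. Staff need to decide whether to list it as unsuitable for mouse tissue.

Test the fixative before rejecting the antibody. In knock-in mice, PFA followed by formic acid can blur plaques and abolish Aβ38 staining while sparing Aβ42 and leaving human controls convincing. Perfuse a few mice with saline, then immediately immerse one hemisphere in Bouin's fluid and the other in PFA for one day. Embed, section, apply 98% formic acid for four minutes, and stain and image both identically. The evidence is qualitative, so rely on these pairs. If solid Aβ38-positive plaques appear only after Bouin's, keep the antibody and specify that fixative.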